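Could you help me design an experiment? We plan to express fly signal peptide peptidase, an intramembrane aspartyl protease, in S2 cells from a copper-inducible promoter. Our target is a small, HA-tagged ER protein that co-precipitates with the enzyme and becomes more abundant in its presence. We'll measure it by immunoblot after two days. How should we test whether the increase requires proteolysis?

You'll need to switch off one activity in a protein that may have two, since yours also associates with the target. Activities often share parts, and damaging a shared part makes the one you aimed at look more important than it is. A mutation used to stop the kinase BRAF from pairing also weakens its binding to some inhibitors, so a lost drug response can be wrongly blamed on pairing.

Your obvious choice would be to mutate a catalytic aspartate. But in the related protease SPPL2c, both aspartates also help bind and protect an uncleaved partner. If your enzyme behaves similarly, which is only a suspicion, either mutant would falsely implicate cleavage.

So compare vector, wild type and both aspartate mutants with a mutant of the conserved PAL motif, leaving its aspartates intact. Try several substitutions, and keep one with normal expression and localization but no cleavage of a known substrate. Measure binding by co-immunoprecipitation, correcting for target recovered. If any inactive mutant still raises the target fully, proteolysis is unnecessary. If all fail but still bind, favor proteolysis. If all lose binding too, the question stays open.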